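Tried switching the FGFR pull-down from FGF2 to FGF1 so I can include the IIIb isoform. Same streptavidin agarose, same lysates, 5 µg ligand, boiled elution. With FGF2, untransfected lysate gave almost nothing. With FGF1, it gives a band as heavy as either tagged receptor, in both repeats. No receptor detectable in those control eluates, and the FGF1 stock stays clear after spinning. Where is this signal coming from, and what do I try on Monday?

Most likely FGF1 is sticking directly to the streptavidin agarose, and boiling releases it. FGF1 can bind this resin strongly where FGF2 stays clean, despite FGF2 being more basic. The stock stays clear and the control has no receptor, so precipitation and endogenous FGFR are less likely. Lysate heparan sulfate could also bridge it to the beads.

On Monday, run FGF1 with beads in buffer, beads plus untransfected lysate, and a tube without beads. A band with beads alone implicates the resin, one needing lysate suggests bridging, and one without beads means plastic or aggregation.

Background this heavy can't be reliably subtracted, so keep FGF2 for IIIc. For IIIb, screen magnetic streptavidin beads and minimal BSA-blocked resin with FGF1 alone, as neither is sure to be clean. Also try 0.5 µg FGF1 and 300 mM NaCl washes with 0.1% Tween-20, keeping a receptor-positive control and changing tubes before elution. Test 10 µg/mL heparin too, which may compete off background while supporting receptor binding. Compare isoforms once empty beads retain much less than receptor beads.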